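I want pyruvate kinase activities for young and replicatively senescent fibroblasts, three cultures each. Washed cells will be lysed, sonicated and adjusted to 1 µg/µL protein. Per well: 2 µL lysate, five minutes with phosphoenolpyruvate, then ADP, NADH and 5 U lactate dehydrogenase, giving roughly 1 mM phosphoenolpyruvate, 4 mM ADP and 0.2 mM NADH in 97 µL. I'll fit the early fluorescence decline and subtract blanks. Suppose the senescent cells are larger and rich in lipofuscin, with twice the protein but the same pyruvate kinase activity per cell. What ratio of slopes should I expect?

The slope reports activity per well, and each well receives 2 µg of protein. With twice the protein per senescent cell, that amount represents half as many cells. Equal activity per cell therefore puts half as much pyruvate kinase activity in the senescent wells, provided the readout follows it proportionally.

The coupling reaction could compress the difference if it became limiting. At a rough lysate activity of 0.1 to 1 U/mg, each well produces 0.2 to 2 nmol of pyruvate per minute. Five units of lactate dehydrogenase provide a nominal capacity of 5,000 nmol per minute, so coupling is in large excess and endogenous dehydrogenase differences are irrelevant. The roughly 19 nmol of NADH should last about ten minutes or longer, leaving a usable early window before phosphoenolpyruvate or ADP is appreciably depleted.

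Lipofuscin could add fluorescence or absorb light, but the lysate is diluted to about 0.02 mg/mL protein. Its fluorescence should be a small, nearly constant offset that drops out of the slope, and its absorption should be far too weak to mimic a twofold difference. NADH at 0.2 mM does absorb some of its own excitation light, but this affects both groups alike when slopes are fitted over the same early range.

Other lysate enzymes could oxidise NADH or release pyruvate from phosphoenolpyruvate. These rates are normally small beside fibroblast pyruvate kinase, and any pyruvate accumulated during preincubation will be consumed within seconds of adding the dehydrogenase. A lysate blank without ADP accounts for the continuing background.

The expected ratio of blank-corrected slopes is about 0.5, senescent to young. This correctly reflects halved activity per milligram of protein. Multiplying each specific activity by its protein content per cell should give a per-cell ratio of about 1.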